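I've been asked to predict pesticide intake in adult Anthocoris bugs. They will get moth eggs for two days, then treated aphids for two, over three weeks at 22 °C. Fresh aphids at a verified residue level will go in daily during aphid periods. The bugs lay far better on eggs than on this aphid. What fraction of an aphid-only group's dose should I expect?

Residue decay is the obvious worry, but daily replacement with verified prey covers that.

What bothers me is that the groups reach identical dishes by different routes. An organism's physiology reflects where it has just been. A probiotic E. coli can die in serum after growth in rich broth yet multiply in it after growth in minimal medium, for unknown reasons. My equivalent of the growth medium is the previous two days' food. If egg-fed bugs arrive less hungry, answering "half" overstates their dose, and I might credit them with tolerating pesticide they never swallowed.

The related bug Orius mostly sits out two-day breaks in rich food, probably on reserves, taking about a third as much poor prey as usual. That would put my dose near 0.3 × 0.5, or 15%, if aphids are eaten equally completely. For Anthocoris this is only a suspicion. I'll pilot both diets for three cycles with equal, surplus aphid numbers, count survivors at each replacement, and subtract losses from bug-free dishes before quoting a dose.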